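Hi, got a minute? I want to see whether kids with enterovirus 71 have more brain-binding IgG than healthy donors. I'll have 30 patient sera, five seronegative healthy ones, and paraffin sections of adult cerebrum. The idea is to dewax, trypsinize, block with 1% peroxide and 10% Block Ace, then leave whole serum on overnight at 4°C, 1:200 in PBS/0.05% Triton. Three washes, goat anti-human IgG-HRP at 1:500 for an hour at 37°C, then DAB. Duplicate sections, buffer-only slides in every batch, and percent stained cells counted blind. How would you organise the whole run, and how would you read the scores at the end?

My first thought is whether something in whole serum besides IgG could stain the cells. It would have to survive three washes and then either bind the anti-IgG conjugate or oxidise DAB itself. At 1:200, leftover haemoglobin or other peroxidase activity should be negligible, so I wouldn't purify the IgG. A gamma-chain-specific conjugate also avoids picking up IgM through shared light chains.

I also wonder about IgG already in the human tissue, which the secondary will see. That is usually strongest around vessels, and it would have to cover much of the parenchyma to hide a difference. Your buffer-only slides will reveal it, along with pigment and residual peroxidase.

I'd go ahead, using serial sections from one block and age-matched healthy donors if possible. I'd spread the coded patient sera across batches, put all five healthy sera and buffer-only slides in each, and separate duplicates between batches. I'd keep trypsin and DAB times fixed, and set the positivity threshold and matched cortical fields before counting.

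At the end I'd average the duplicates into one score per child or donor, check them against the batch's buffer background, and compare the groups with a rank test, showing every point. Some healthy staining is expected, and five donors give only a rough normal range, so I'd avoid a firm positive cutoff. If patients score clearly higher, I'd read that as more IgG binding to fixed adult cerebrum in their sera. Showing that these are antiviral antibodies cross-reacting with brain would take a further step, such as preabsorption with viral antigen.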